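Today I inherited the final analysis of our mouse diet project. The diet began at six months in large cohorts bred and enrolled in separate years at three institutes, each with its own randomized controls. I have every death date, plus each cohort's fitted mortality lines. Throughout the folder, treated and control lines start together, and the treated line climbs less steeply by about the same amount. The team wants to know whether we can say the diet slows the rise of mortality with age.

Would this pattern survive a new cohort? That is my worry whenever a slope claim rests on one set of animals. Gompertz slope and baseline can compensate for each other, and a single cohort's intervals cannot reveal how much their balance moves between runs. Here, though, the animals came from separate years and institutes, with their own controls, and the flattening recurs at a similar size. The independent replication is already in hand.

I can therefore read the parameters in the usual way. I will use the separate fits of h(t) = a·exp(bt), with time zero at six months, and tabulate Δb and Δlog(a) with intervals beside the hazard ratios and survival curves. To document agreement between pairs of cohorts, I will include z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²) and its baseline counterpart. Doubling times follow from ln(2)/b.

I will write that the diet slowed demographic aging in these mice under the conditions tested. Whether I also call baseline mortality unchanged depends on those intervals lying tightly around zero. I see no reason to request another cohort.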